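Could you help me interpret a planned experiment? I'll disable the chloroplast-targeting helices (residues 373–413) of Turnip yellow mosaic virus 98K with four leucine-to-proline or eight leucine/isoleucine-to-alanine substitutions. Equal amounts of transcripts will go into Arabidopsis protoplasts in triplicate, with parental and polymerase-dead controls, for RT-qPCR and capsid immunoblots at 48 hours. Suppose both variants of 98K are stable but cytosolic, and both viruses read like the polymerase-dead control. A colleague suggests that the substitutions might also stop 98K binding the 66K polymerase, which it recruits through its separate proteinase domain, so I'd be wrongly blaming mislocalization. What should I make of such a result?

That result would be good evidence that 98K must reach the chloroplast envelope for the virus to replicate. Your colleague's alternative is unlikely, because 66K binds the proteinase domain, which you are leaving untouched. To lose binding, the substitutions would have to disrupt that separate domain or misfold much of the protein. Both variants being stable argues against gross misfolding, and alanines, which remove the hydrophobic face while generally preserving a helix, give the same result as helix-breaking prolines. Their evident shared defect is targeting. Even with binding intact, cytosolic 98K cannot deliver 66K to the membranes where replication complexes form, so RNA and capsid levels matching the polymerase-dead control are just what mislocalization predicts.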